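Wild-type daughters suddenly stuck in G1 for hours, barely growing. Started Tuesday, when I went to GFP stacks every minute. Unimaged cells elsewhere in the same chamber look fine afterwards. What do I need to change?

Cut the blue light dose. This is almost certainly phototoxicity, given the timing and the healthy unimaged cells in the same chamber. Go back to your pre-Tuesday settings with fresh cells, or, if you need more detail than those gave, make these changes:

- Image GFP every 3 to 5 minutes, which is enough for most G1 timing.
- Take one plane, or three about 1 µm apart, since every slice exposes the whole cell.
- Lower the excitation intensity, starting around a quarter of what you use now with 100 to 200 ms exposures, and recover signal with 2 × 2 binning.
- Focus and track in transmitted light, and trigger the light source from the camera if possible, so it's off between slices.

To find a safe dose in one run, give separate, well-spaced positions the full, one quarter and one tenth dose, plus brightfield only. Compare daughter G1 length and volume growth rate over the full movie duration, then work comfortably below the highest dose that matches brightfield. Cells can look healthy and still have a stretched G1.

If you really need one-minute resolution, use single planes in a short window around the event, or switch to a brighter tag such as mNeonGreen. Leave the movies taken since Tuesday out of any timing or size analysis, including the cells that did bud.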